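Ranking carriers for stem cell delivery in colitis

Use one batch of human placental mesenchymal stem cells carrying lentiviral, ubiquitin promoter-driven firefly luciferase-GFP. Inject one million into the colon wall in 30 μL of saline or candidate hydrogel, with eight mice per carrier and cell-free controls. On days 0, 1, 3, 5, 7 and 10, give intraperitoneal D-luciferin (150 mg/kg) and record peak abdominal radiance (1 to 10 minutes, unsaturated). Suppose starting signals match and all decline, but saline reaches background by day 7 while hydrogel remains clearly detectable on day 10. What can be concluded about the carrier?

Firefly luciferase needs ATP, oxygen and luciferin, so your signal comes from living cells, but it may not scale exactly with their number. Depth, perfusion and substrate access all affect light per cell. To explain your result, though, those effects would have to hide a comparable surviving population in the saline group from day 7 onward while leaving the gel group clearly visible. That is unlikely with one cell batch, a constitutive promoter, the same injection site and matched starting signals. If anything, a gel would tend to slow luciferin access.

The peak could also fall later than ten minutes after intraperitoneal dosing. That could shift the measured radiance, but would hardly turn a substantial graft into background. Your cell-free controls cover any light from the carrier itself.

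You can conclude that the hydrogel prolongs the persistence of viable cells at the site compared with saline, and rank it higher on that basis. The cells still decline in both groups, and background means below detection, not necessarily absent. Report radiance relative to day 0 and duration of detection instead of exact cell numbers. Whether the gain comes from physical retention or better survival, and whether it improves colitis, are separate questions.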